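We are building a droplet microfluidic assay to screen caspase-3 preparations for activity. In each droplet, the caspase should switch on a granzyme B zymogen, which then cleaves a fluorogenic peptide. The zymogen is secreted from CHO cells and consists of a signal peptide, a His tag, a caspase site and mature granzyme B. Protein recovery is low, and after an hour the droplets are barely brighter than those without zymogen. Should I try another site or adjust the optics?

Rebuild the zymogen first, keeping the site you have. Granzyme B with only a tag and a new site ahead of it can express badly and give no detectable activity. Adding trypsinogen's acidic, enterokinase-cleavable segment can make the same site usable, even though the segment is foreign to granzyme B. Another site would inherit your present scaffold, and better optics cannot supply activatable enzyme.

1. Arrange the new construct as signal peptide, acidic trypsinogen segment, caspase site and mature granzyme B. Leave no spacer after the cut, because activity requires the exact mature N-terminus.
2. Move the tag to the C-terminus, and make a matching construct without the acidic segment. This control matters because the evidence for granzyme B is thin, involves a different activator, and does not separate the segment's effect from tag position.
3. Express the pair together. Measure yield and activity per milligram as separate quantities, since equal masses can contain very different amounts of activatable protein.
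4. In plates, follow activation with and without caspase for at least 24 hours. Include caspase alone, as it might cleave your fluorogenic peptide. Granzyme B can need about a day to plateau, so the droplets may require incubation off the chip. The activated enzyme can remain active for weeks, making self-digestion a poor first explanation for dim droplets.
5. Titrate the substrate and divide Vmax after activation by Vmax without treatment. A window of a few tens, with little shift in Km, is a reasonable hope.
6. Use an immunoblot to show that the segment comes off, and N-terminal sequencing to establish where the cut falls.
7. Test other proteases that could contaminate your preparations. Ask especially whether enterokinase was used to remove tags, since it can activate this reporter and would make those samples unsuitable.

Return to the chip once the reporter works in plates.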